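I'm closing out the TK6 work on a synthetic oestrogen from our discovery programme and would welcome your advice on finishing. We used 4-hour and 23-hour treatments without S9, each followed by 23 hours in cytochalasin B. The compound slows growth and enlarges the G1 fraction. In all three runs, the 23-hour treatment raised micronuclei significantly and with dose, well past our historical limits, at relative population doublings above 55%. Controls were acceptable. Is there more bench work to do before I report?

You can report now. With oestrogens that delay the cell cycle, the concern is that a day's treatment may give a falsely negative result, even with recovery. In that event, you would expose for 48 hours before the cytochalasin B period. Your 23-hour treatment is already clearly and reproducibly positive, so it was long enough, and a longer one could not overturn the finding.

Finish in the ordinary way. Tabulate micronucleated binucleate frequencies by concentration, schedule and run, alongside the concurrent controls and historical limits. Give the pairwise and trend statistics. Beside each frequency, show relative population doubling from cultures without cytochalasin B, calculated as 100 × treated doublings/control doublings, so that readers can see the increase occurred at acceptable toxicity.

State that the compound induces micronuclei in TK6 cells without metabolic activation after 23 hours of exposure and 23 hours of recovery. Describe the G1 shift as an accompanying observation. These counts do not distinguish chromosome breakage from chromosome loss, so add centromere staining only if the programme needs that answer.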